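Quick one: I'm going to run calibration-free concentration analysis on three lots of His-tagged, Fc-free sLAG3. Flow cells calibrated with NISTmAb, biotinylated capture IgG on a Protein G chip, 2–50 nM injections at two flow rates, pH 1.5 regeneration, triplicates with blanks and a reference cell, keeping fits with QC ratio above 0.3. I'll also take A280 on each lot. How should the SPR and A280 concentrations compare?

The two methods count different things. A280 sees all absorbing protein, while CFCA sees only molecules that your antibody can bind.

I'd first ask whether the Protein G surface or biotinylation could make the answer depend on the chip. CFCA needs binding to be fast enough to compete with delivery. For a roughly 60 kDa protein, the transport coefficient is around 3 × 10^8 to 10^9 RU per molar per second at 5 to 100 µL/min. A few thousand RU of IgG gives about 2,000 RU of capacity, so an on-rate of 10^5 to 10^6 per molar per second gives a binding coefficient of 2 × 10^8 to 2 × 10^9. Those are comparable, as required. Losing some sites to biotinylation would mainly lower the QC ratio, and your cutoff screens for that. Fc-free sLAG3 shouldn't bind Protein G, the antibody is replaced after regeneration, and your calibration covers the flow cell response, so I'd expect little chip bias.

Saturation looks manageable too. Delivery is at most roughly 1 to 2 RU/s at 2 nM and 15 to 50 RU/s at 50 nM. The top concentration could fill much of the surface within a minute, but the first several seconds leave it mostly free. Agreement across dilutions will confirm this.

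The assumed mass and diffusion coefficient matter somewhat more. Glycans add SPR mass without absorbing at 280 nm, so use the glycosylated mass for CFCA and the sequence extinction coefficient for A280. A 20% diffusion error shifts concentration by roughly 15%, which could explain a small gap but not a twofold one, and would affect similar lots alike.

Expect SPR concentrations below A280, approaching it for a very good lot, with the shortfall probably differing among lots. Your plan is sound. Report CFCA divided by A280 as each lot's active fraction for that epitope, treating gaps within roughly 10 to 20% as agreement.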